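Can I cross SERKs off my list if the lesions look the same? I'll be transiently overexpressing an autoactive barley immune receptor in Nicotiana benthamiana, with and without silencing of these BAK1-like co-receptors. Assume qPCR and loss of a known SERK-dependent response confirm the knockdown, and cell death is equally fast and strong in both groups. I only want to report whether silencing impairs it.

Your response would be intact despite verified silencing, which leaves no loss to explain.

Receptor abundance matters when a response weakens. In N. benthamiana, SERK silencing reduces both transiently overexpressed Arabidopsis SOBIR1 and the cell death that this receptor kinase causes, so a shortage of protein can be mistaken for failed signalling. Full cell death in your leaves would show that enough receptor was present to do the job.

Skip the receptor blot. Present the lesion scores with your knockdown controls, and report that SERK silencing did not impair cell death in this assay.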